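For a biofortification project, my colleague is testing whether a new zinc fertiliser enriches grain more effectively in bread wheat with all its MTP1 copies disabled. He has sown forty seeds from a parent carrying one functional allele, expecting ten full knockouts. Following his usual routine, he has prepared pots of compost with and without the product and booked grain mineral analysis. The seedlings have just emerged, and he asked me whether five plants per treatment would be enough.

No amount of replication will help, because the knockouts are unlikely to bear grain in either treatment. Their stem nodes cannot hold back surplus zinc, so even untreated compost poisons anthers and carpels. Neither hand pollination nor soil with half as much zinc is a remedy. He needs a fertile baseline, built as follows.

1. Sow at least thirty seeds for each knockout wanted, since only a few percent may qualify. Genotype early and save plants with one functional allele as fertile reserves.
2. Wash the seedling roots thoroughly, because clinging compost keeps supplying zinc. Replant them, with wild-type siblings, in half sand and half perlite by volume.
3. Limit ZnSO₄ in the feed to 0.005 µM, which matters most. Add 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8. Apply it three times each week until the plants ripen.
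4. Test pollen with iodine shortly before flowering. Black pollen indicates recovery, whereas missing starch and anthers little over half the usual 4 mm suggest excess zinc. Alexander stain alone is unreliable, as it can redden dead pollen.
5. If fertility stays low, assay the anthers before altering the recipe. About 80–95 mg/kg zinc is normal in compost, and sterile knockouts typically exceed 230.
6. Pilot rising fertiliser doses to find where seed set fails, as that threshold is unknown.

Baseline grain will hold only around 15 mg/kg zinc. For enrichment, he should include partial mutants retaining only A-genome function or one B-genome allele, which can approach double the control level, though only when given extra zinc.

The rescue rests on sparse evidence from one cultivar and changes the medium along with the zinc. His dose series in a single medium will help check it.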